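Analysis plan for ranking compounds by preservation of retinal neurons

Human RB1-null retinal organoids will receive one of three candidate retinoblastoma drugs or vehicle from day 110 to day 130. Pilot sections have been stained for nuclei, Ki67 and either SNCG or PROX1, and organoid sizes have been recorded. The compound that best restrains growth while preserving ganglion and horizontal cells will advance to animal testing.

Every counting section will also carry a cone-lineage marker. Tumor-like cone precursors can stain for SNCG and PROX1, so a drug that kills them could otherwise appear to destroy neurons and be wrongly rejected.

Preservation will be calculated as lineage-positive, cone-negative cells per treated organoid divided by the same count for vehicle. Cells bearing both markers will be tallied separately as cone-like. Because this exclusion lacks benchmarking, we will first test RXRγ, CRX and OTX2, and use one that labels tumor while sparing these neurons in wild-type organoids.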